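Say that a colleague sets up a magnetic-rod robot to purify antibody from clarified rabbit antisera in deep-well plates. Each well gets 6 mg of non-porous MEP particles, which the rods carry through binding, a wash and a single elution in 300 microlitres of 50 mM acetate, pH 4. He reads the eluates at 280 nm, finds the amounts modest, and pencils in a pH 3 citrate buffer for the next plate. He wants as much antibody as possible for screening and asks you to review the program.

He should compare 0.5 M acetate with his 50 mM buffer, both at pH 4, before making anything more acidic. His elution wells hold 20 mg/mL of particles. At that concentration, a single weak elution recovers less than a fifth of the bound rabbit antibody, and a strong one recovers close to three-quarters. Bench experience suggests no gain from 100 mM citrate at pH 3. Labs report differing outcomes with acetate strength, so the next plate should run as follows.

First, he should load a pooled sample by mixing clarified 10% (v/v) antiserum with about 25 mg/mL particles in 50 mM Tris-HCl, pH 8, for ten minutes at room temperature. Added salt reduces binding and should be left out. One 30-second wash in the same buffer follows.

Next, he should make the strong eluent from roughly 0.08 M sodium acetate and 0.42 M acetic acid, adjusted to pH 4. The rods should carry equal loads into 300 microlitres of each eluent and mix for ten minutes. He should resist shrinking this to 100 microlitres, since at 60 mg/mL even strong acetate leaves about half the antibody on the particles.

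He should then measure IgG, purity and pH in each eluate. Absorbance at 280 nm won't do for recovery, because it also counts the additional albumin that strong acetate releases. He needs an IgG-specific assay, and should expect purity to slip from over 90% to roughly 75%. Going up to 1 M frees more antibody, but the elution then adds no purification and the eluates form a precipitate after freezing and thawing.

If the weak wells supply enough for screening, his program can stay. If they fall short and read well above pH 4, titrating them down is an option to try. If both buffers do poorly, he should dilute the particles and resuspend them thoroughly. Otherwise, he should program two consecutive elutions, each in 300 microlitres of 0.5 M acetate, and combine them.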